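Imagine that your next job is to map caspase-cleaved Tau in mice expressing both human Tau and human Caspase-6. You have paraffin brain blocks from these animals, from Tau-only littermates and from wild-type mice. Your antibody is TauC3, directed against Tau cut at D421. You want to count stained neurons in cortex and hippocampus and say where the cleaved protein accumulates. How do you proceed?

Some of you will remember a warning about just this kind of tissue. Tau-C6g, the antibody against the D13 cut, stains paraffin brain sections from wild-type mice, whose Tau is reported not to have its epitope. With that antibody, you withhold the word cleavage until epitope-free tissue is blank and preadsorption with digested Tau removes the signal.

Now look at the label on our tube. It is a different antibody against a different cut. TauC3 stains mice that express both human proteins and leaves control mice blank. The trouble at D13 gives us no reason to distrust it, so we do ordinary immunohistochemistry.

First, cut sections at matched anatomical levels from all three genotypes, and put them in one batch. Include the customary slide without primary antibody.

Second, dewax, rehydrate and carry out the retrieval specified for your TauC3 stock. Quench endogenous peroxidase and block. Because this is a mouse antibody on mouse tissue, use mouse-on-mouse reagents.

Third, apply the primary at its established dilution, wash, add the detection reagent and wash again. Develop every slide for the same length of time, then counterstain, dehydrate and mount.

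Fourth, look over the control slides, as you would after any run, to see that the batch worked properly.

Fifth, code the slides so that you cannot tell the genotype. Outline cortex and hippocampus, apply one threshold throughout, and divide the number of positive neurons by the area examined. Average the sections from each mouse, because the animal is your unit of replication.

Finally, break the code and compare regions and genotypes. For these mice, you read TauC3 staining as Tau cleaved at D421, and you report the counts under that name.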